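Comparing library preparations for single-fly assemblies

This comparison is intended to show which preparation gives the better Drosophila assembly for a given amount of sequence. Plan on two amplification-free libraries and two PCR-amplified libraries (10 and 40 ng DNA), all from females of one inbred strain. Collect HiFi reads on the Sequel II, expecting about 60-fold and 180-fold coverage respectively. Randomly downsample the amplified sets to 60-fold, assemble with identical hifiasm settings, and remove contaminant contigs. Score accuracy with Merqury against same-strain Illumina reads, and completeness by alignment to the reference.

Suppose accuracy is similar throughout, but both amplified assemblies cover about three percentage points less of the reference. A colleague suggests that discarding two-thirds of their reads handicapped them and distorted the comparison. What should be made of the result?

Your colleague's concern turns on whether a random third of a 180-fold dataset differs from sequencing the same library to 60-fold. Statistically, it doesn't. Random sampling preserves the expected read lengths, error rates and coverage biases. Keeping every read might recover some poorly amplified regions, but it would give those libraries three times as much sequence and answer a different question.

Nor is 60-fold marginal for HiFi assembly. With even coverage, chance gaps are negligible at that depth. Losing three percentage points, roughly 4 Mb, requires something systematic, such as regions sampled at a small fraction of the average or repeats that the reads cannot resolve. PCR readily causes the former by favouring some templates according to composition and length. Duplicates and any change in insert size also count as properties of the preparation.

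The other thing I would consider is whether the sets differ in usable fly sequence, since contaminants are removed only after assembly. Microbial reads vary between flies and would not necessarily cancel. However, even 20% contamination leaves 48-fold coverage, so it would take a very heavy burden in both amplified libraries to explain the gap. Mapped depth will show that immediately. Strain differences from the reference and the missing Y chromosome do cancel, because all the samples are females of one strain.

I would take the result at face value: at 60-fold, the amplification-free preparation gives a more complete assembly with similar base accuracy. That combination makes sense, because Merqury's accuracy score assesses the sequence that was assembled and does not penalise what is absent. Amplification bias is the likeliest cause, and mapping the amplified reads over the missing regions would help confirm it. A full-depth assembly could show how much extra sequencing buys back, but the matched comparison is the right one for your question.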